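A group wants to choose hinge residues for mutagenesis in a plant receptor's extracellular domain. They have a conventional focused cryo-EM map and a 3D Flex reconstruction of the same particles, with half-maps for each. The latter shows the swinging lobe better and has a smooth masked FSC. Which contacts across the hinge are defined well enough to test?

Write each half-map as Fᵢ = S + C + Nᵢ: signal, any common noise introduced by the shared deformation model, and independent noise. For uncorrelated terms with shell powers s, c and n, FSC ≈ (s + c)/(s + c + n). Where signal vanishes, c/(c + n) remains. If C lies mainly in solvent, tight masking erases this warning.

Therefore, compare unmasked curves. High-frequency correlation unique to Flex suggests overfitting. In that event, use Flex only to position the lobe, filtered much coarser than the onset, and refine everything against the focused map. Trust only side-chain contacts resolved there.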